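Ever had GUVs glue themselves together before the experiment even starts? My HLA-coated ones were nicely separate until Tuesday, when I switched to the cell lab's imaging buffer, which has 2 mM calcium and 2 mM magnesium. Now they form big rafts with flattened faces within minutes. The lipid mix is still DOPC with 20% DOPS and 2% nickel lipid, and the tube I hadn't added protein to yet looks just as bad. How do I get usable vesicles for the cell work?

The calcium and magnesium are almost certainly bridging your DOPS. Divalent cations, especially calcium, make PS-rich membranes adhere and flatten, and your protein-free tube shows that HLA isn't needed for it. I'd remake the vesicles without DOPS and keep the buffer, since the cells need those ions for signaling and integrin binding.

1. Confirm it with a ten-minute test. Put fresh uncoated vesicles into the old buffer, the imaging buffer, and imaging buffer with 5 mM EDTA at readjusted pH. Clumping only in the plain imaging buffer settles it. Keep EDTA out of real experiments, because it strips the nickel and your HLA with it.
2. Make 98% DOPC with 2% nickel lipid. Losing PS helps anyway, as some immune cells recognize it as an apoptotic signal. If electroformation yields drop, try swelling on a polyvinyl alcohol gel.
3. If they still stick, add 1 to 2 mol% PEG2000-PE as a steric barrier. Keep it low and check that cells still respond, since PEG can hinder ligand access.
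4. Measure both osmolarities and match the internal sucrose to the imaging buffer within about 10 mOsm. A hypertonic buffer deflates vesicles and makes those flat contacts larger.
5. Coat and wash in buffer without divalents, then dilute into imaging buffer just before use, in a BSA-blocked chamber. Keep them sparse, since a dense layer encourages rafts.

If you need to image this week with your current lipids, take vesicles that haven't seen the new buffer and try 0.5 mM calcium with 0.5 to 1 mM magnesium. Check that both the vesicles and a positive-control cell response tolerate it. Discard the existing rafts, which may have fused or leaked. If you need negative charge for the experiment, try 5% DOPG with the PEG lipid.

Before booking cells, leave the new coated batch in full imaging buffer at 37°C for an hour. If the vesicles stay separate and keep their HLA, you're ready.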